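Someone testing an antiviral coating would naturally assume that bare steel does nothing. Yet during long wet contact, steel itself can sharply reduce the recoverable amount of some viruses. A working coating then scores no better than the metal, and it takes a plastic surface to reveal the activity of both.

Immunologists likewise expect equal attractant inside and outside a collagen droplet to give cells no direction. The cells can still drift outward, possibly because collagen binds attractant and leaves a gradient. Subtracting that drift understates directed migration. In both cases, the reference produces some of the effect being sought.

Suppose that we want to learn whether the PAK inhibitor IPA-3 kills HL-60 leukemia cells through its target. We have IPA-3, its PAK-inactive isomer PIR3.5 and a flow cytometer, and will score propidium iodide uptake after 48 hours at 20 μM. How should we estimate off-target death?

The tempting reference is PIR3.5, but like steel, it is a treatment in itself, and any killing it causes would be deducted from IPA-3's. Here, expect it to kill about nine cells in ten, against three for IPA-3, so the subtraction turns negative. This is known from one laboratory at one dose, and is unexplained.

PIR3.5 must therefore be validated in each line. Compare both compounds with vehicle at 5, 10 and 20 μM, at your intended density and duration. If the isomer kills substantially, report that without subtracting it or declaring IPA-3 off-target. Test PAK dependence with an unrelated inhibitor and genetic depletion. Keep density fixed, since sparse cultures can accumulate more IPA-3 per cell, and check exposure by the drug's own fluorescence after one hour.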